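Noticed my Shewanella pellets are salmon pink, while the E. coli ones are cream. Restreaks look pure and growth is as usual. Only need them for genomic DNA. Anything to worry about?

No, that's normal. Shewanella makes large amounts of c-type cytochromes, and their heme turns the pellets salmon pink, whereas E. coli has far less and looks cream. The shade varies with medium and aeration, so some difference between batches is fine too.

Go ahead with your usual Gram-negative genomic DNA prep, including the proteinase K and RNase steps. The color is removed with the protein. About 1 mL of overnight culture is plenty for a spin column, and using much more tends to clog it.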